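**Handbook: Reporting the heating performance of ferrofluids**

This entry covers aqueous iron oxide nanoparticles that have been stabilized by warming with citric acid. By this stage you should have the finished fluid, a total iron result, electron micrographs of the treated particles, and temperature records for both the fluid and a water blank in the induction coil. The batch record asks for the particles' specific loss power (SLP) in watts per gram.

Base SLP on the magnetic oxide mass measured in the finished fluid. Warm citric acid can convert around half of the iron into complexes and fragments below about 3 nm. These register in iron assays but give almost no heat, so using total iron can halve the apparent SLP.

1. Seal a known volume of finished fluid in a magnetometer holder. The starting powder cannot tell you what survived treatment.
2. Freeze it at 250 K to immobilize the particles, and record moment against field up to about 5 T.
3. Subtract the water and holder signals, because their diamagnetism distorts the slope.
4. Fit the linear high-field region and take its zero-field intercept, the spontaneous moment m₀. The highest-field reading would include paramagnetic iron.
5. Select the specific magnetization, σ, for bare cores of the size seen after treatment. Use about 50 A·m²/kg for 7–8 nm. Bulk values inflate SLP, and coated-powder values need correcting for coating mass.
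6. Calculate c = m₀/(σ × aliquot volume). SI inputs give the magnetic oxide concentration in kg/m³, which equals mg/mL.
7. Calculate P = sample heat capacity × dT/dt. Correct for blank heating and heat loss to isolate the particles' output.
8. Calculate SLP = P/(c × heated volume), with the mass in grams. Divide by 0.70 for watts per gram of magnetic iron.
9. Cross-check with F = 0.70c/(total iron concentration). A citrate-free control should give about one, or else σ and the calibrations need review. A low F should come with a positive high-field slope and a low-temperature upturn in field-cooled magnetization.
10. Record σ, F, field amplitude and frequency. Propagate the uncertainty in σ, since SLP is proportional to it.

Repeat this for every batch, because etching varies. Total iron remains suitable when F is near one or when reporting heat per administered iron dose. If magnetometry is unavailable, write "per total iron" and treat the value as a lower bound on heating per gram of magnetic iron.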